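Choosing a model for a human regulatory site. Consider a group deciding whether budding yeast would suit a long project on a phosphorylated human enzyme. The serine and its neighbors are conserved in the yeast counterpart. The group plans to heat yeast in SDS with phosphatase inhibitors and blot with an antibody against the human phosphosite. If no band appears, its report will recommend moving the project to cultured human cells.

The choice of model here rests on whether the extract faithfully represents the cell. Hot SDS extraction can remove all trace of a phospho-specific signal, even in the presence of fluoride and EDTA. Yeast Cdc34 phosphoserine 97 is invisible in such extracts but detectable after glass-bead lysis, and another site might be missed in the same way.

The group should therefore divide a culture, heating one portion in SDS and breaking the other with glass beads, unheated, in buffer containing phosphatase and protease inhibitors. Equal loads of about 50 µg are probed for phosphorylated and total protein. Any band needs specificity controls, such as a viable mutant lacking the serine. Two blanks call for a phosphorylated standard, both loaded directly and carried through lysis.

After hot SDS alone, the report could fairly say "no phosphorylation was detected in this extract," whereas "yeast does not phosphorylate this site" would overreach. If beads recover a band, "detection depended on extraction" is justified, but "heat removed the phosphate" is not. The group should keep yeast under consideration until the comparison is complete.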